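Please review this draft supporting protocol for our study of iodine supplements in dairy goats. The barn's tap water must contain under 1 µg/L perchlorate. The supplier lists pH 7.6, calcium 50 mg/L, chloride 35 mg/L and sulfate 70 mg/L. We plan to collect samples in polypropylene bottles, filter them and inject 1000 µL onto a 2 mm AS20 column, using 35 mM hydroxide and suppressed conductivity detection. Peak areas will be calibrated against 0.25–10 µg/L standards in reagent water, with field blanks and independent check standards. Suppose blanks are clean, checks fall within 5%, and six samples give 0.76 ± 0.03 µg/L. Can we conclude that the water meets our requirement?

I have 0.76 µg/L against a limit of 1, so the conclusion fails if I am recovering less than about 76% of the perchlorate. The scatter is small beside that gap, and the result lies within the calibration range. What matters is whether anything could make every sample read low.

Polypropylene doesn't worry me, since perchlorate is stable and stays dissolved at this pH, including with this much calcium. Clean field blanks argue against contamination, which would raise the result anyway, as would an extra coeluting peak. The filter is less clear. Its material is unspecified, and some membranes retain trace anions, a loss that blanks cannot reveal.

Then there is the water itself. A full millilitre is a large injection for a 2 mm column, and it delivers all the other anions too. Chloride contributes about 1 µeq and sulfate about 1.5 µeq, with probably another microequivalent or two of unlisted bicarbonate. From memory, the column holds several tens of microequivalents, so I don't expect gross overload. Still, those ions compete for sites during loading and can broaden the perchlorate band, which focuses very well from reagent water. Using areas protects me against modest broadening, but only while I can integrate the whole peak. Sulfate outweighs perchlorate roughly ninety thousandfold, and a tiny conductivity peak on the tail of the matrix signal can lose area to baseline placement, though laboratories' results on this loss are mixed.

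Do the checks cover this? Nothing says they were made in tap water or filtered, so their 5% agreement validates only the calibration. Six samples would share the same bias and still agree closely. I can't say that the loss reaches a quarter, but nothing measured excludes it this close to the quantitation limit.

I wouldn't declare compliance yet, because an unnoticed low recovery could plausibly hide an exceedance. I would spike portions of the barn water with 0.5 to 1 µg/L before filtration, run them beside unspiked portions, and accept the water if the recovery-corrected result, with its uncertainty, stays below 1 µg/L.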